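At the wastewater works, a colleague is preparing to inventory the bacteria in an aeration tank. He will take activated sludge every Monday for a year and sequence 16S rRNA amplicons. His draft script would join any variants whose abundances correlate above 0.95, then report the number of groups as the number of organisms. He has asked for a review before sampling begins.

The joining rule needs changing. On the human tongue, some variants from different families rise and fall almost as one. Whether sludge behaves likewise is unsettled, but if it does, this script will erase real organisms from the inventory.

He should have it list pairs that correlate within the tank, in both counts and proportions. He should classify these against a curated sludge reference and BLAST them against whole genomes of the assigned taxa and close relatives, keeping each variant's best full-length hit per genome.

Pairs that fit different taxa and match each other's genomes poorly stay separate. Copies within a genome are usually about 99% identical, making anything under about 90% clearly poor. Pairs found in one genome can be joined provisionally if their read ratio stays within noise of its copy ratio and neither is abundant alone. Otherwise, they stay separate too.

Similar pairs with no shared genome, including those lacking sequenced relatives, remain unresolved. I recommend approving the project with this revision and reporting the inventory with those pairs both joined and apart.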